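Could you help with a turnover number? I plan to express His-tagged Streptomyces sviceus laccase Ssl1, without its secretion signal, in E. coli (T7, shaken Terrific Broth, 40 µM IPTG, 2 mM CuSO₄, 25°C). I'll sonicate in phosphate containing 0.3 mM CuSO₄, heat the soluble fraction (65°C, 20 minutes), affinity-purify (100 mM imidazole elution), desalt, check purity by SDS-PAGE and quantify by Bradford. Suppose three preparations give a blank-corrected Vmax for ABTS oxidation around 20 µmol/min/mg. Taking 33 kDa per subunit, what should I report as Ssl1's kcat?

I get 20 µmol/min/mg × 33 mg/µmol = 660 per minute, or 11 per second, but that assumes every subunit works. Ssl1 needs four coppers per subunit, so I have to ask whether these steps deliver them.

Shaking supplies oxygen, but aerobically growing E. coli also keeps cytoplasmic copper very low, and removing the secretion signal leaves Ssl1 folding in that compartment. Terrific Broth binds much of the added 2 mM copper. Copper during lysis and heating may fill some sites, but phosphate limits its solubility, and Cu(II) added after folding often restores multicopper oxidases incompletely. Imidazole and desalting can then remove loosely held metal. Heating need not eliminate copper-deficient forms of such a stable protein, and the affinity resin, gel and Bradford assay all count them as enzyme.

Would that matter? At an illustrative three coppers per subunit, the complete fraction would be 75% with all-or-none loading, or roughly 30% with random loading. A shortfall of that size is plausible here and would recur in all three preparations. Bradford's protein-dependent response adds a probably smaller error in either direction.

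I would report 11 s⁻¹ only as an apparent turnover per total subunit, stating pH and temperature, and expect fully loaded Ssl1 to be faster. Before calling it Ssl1's kcat, measure copper by ICP-MS or atomic absorption, allowing for tag-bound metal, and protein by A280. If loading is low, reconstitute with Cu(I) or add a static, microaerobic phase after induction, then remeasure Vmax. Simply scaling to four coppers is unreliable.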